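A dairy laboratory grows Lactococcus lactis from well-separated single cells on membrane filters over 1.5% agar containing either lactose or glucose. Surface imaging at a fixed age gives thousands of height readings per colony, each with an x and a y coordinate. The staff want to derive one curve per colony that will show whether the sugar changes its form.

First establish whether direction can be ignored, because the whole reduction depends on it. With flagellated E. coli, cells can move across a filter even above hard agar, so height varies with angle, and a ΔfliC parent is used to restore symmetry. L. lactis has no flagella and is nonmotile. Ordinary radial averaging therefore applies to the existing strain.

A stationary founder divides, and its descendants push one another outward. On a uniform membrane with an even nutrient supply, no horizontal direction is favored. Each reading can then be written as zᵢ = h(rᵢ) + εᵢ, where rᵢ is distance from the center and εᵢ represents roughness and measurement noise with zero mean.

Within a narrow ring, h is almost constant. Averaging its n readings thus gives h(r) ≈ Σzᵢ/n, reducing noise while preserving shape.

Accordingly, subtract the membrane height, locate the center, confirm a round outline, and calculate the ring means. Compare height, diameter and the slope dh/dr between sugars, treating independent cultures as replicates.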